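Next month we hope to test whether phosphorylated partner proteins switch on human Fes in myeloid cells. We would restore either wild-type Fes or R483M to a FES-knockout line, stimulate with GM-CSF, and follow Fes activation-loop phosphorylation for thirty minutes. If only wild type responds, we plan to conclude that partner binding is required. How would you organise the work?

Characterise the mutant first. R483M prevents phosphotyrosine binding, but even in the unliganded, isolated SH2 domain it perturbs NMR signals where that domain contacts and activates the kinase. An unresponsive mutant therefore needn't mean that partners are required. Record HSQC spectra of both domains without ligand and trace their differences onto that contact. Next, assay equal quantities of both purified kinases, equally phosphorylated on the activation loop, with a short unprimed peptide and no SH2 ligand. Should R483M underperform there, test another pocket substitution before building your cell lines.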